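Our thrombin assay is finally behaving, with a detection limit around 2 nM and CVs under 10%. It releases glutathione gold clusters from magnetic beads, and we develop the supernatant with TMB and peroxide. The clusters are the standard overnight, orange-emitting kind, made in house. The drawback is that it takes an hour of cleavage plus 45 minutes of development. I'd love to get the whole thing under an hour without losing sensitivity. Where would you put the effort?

I'd put it into the cluster synthesis first. The standard orange-emitting prep runs at about pH 2 and gives fairly weak peroxidase mimics. Growing them in base makes them much more active, and that extra signal also lets you shorten cleavage. Aim for 35 minutes of cleavage, 15 of development and five of handling.

In order, I would try these:

- Remake the clusters at pH 10. With 2 mM gold and 3 mM glutathione, add about seven equivalents of NaOH per gold, check the pH and heat at 70 °C for 24 hours. If your peptide attaches through cysteine, then add it at about 0.5 mM and heat for another 12 hours before purifying. Expect perhaps severalfold more assay signal, but check against your current beads and recheck loading. Judge batches by TMB rate rather than emission, and keep development acidic.
- Raise the peroxide. These clusters need far more than HRP does, so ready-made ELISA substrate starves them. Screen 0.05 to 2 M against pH 3 to 5, with 0.5 to 0.8 mM TMB, at room temperature and 37 °C. Check the pH after adding supernatant, since cleavage buffer can pull it up.
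- Speed up cleavage. Work at 37 °C and around pH 8, with roughly 150 mM sodium chloride and enough mixing to keep the beads suspended. If the cleavage site sits close to the bead, a PEG spacer should improve access. Halving the volume also concentrates the released clusters, provided the bead amount and thrombin concentration stay the same.
- Change the metal if all that gives less than about threefold. Try replacing 10 to 30% of the gold salt with chloroplatinic acid, though platinum may not help in glutathione clusters. Small platinum particles are another option if you don't need the emission. Either means rechecking conjugation and bead leakage.

While the new batch heats, you can run the peroxide screen in an afternoon on pooled supernatants from blank and 2 nM reactions. Then use the best clusters and conditions to compare 15, 30, 45 and 60 minutes of cleavage, reading continuously at 652 nm. Judge by blank-subtracted signal divided by the blank's standard deviation, because heat and peroxide raise background too.

If you end up just short, stop with sulfuric acid and read at 450 nm for roughly 1.5 times the absorbance or better. Washing the beads immediately before use also helps by removing shed clusters. Confirm the final detection limit and CVs in your real sample matrix.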